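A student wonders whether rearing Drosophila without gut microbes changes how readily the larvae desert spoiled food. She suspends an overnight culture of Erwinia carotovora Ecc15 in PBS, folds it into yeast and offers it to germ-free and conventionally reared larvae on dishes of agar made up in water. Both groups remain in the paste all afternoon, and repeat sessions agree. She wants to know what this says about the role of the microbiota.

**1. What produces a count of larvae off the food, and why is hers so low?**

Larvae leave when the bacteria give them an aversive cue, so the count reflects the state of the bacteria as well as the animals. Her cells are in stationary phase. On nutrient agar such cells drive most larvae away within about 2.5 hours, but on water agar almost all stay. Apparently the bacteria must resume metabolism, and yeast paste alone cannot support this. The explanation rests on the effects of substrate and heat killing, and the cue itself is unknown. Her comparison therefore says little about the microbiota yet.

**2. How should she redo it?**

Above all, she should put the food on LB agar, made with 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter. She brings the bacteria to an OD600 of 200 in PBS and adds 100 µL to 0.5 g (about 500 µL) of yeast, giving a nominal density of 200 × 100 ÷ 500 = 40. A pilot between 5 and 40 will identify a reproducible dose, with lower doses acting more slowly.

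Each 100 µL patch then rests on its plate for 30 minutes at room temperature, an interval that works but is not a proven minimum. She adds at least 40 rinsed second instars, keeps them in darkness and repeatedly scores the fraction off the food for at least 2.5 hours. Each rearing group needs triplicate plates in three independent experiments.

**3. What would show that the comparison is now meaningful?**

Conventional larvae should leave live Ecc15 on LB while staying on the same mixture on agarose. On LB they should also stay on clean yeast, and on heat-killed Ecc15 and harmless E. coli at matched density. Agreement between sessions cannot replace these checks, because every session may lack the cue. Nor can colony counts, which establish only viability.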